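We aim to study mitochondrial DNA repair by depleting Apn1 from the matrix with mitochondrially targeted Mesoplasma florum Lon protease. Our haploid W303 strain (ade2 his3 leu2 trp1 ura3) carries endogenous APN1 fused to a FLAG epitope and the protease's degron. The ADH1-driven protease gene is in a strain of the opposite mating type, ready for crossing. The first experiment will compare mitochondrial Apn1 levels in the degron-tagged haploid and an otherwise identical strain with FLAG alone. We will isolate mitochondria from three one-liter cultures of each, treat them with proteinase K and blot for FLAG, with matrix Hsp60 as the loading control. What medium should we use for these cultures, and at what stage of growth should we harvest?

Neither strain in this comparison contains the Mesoplasma protease, so you are asking whether the degron alone changes how much Apn1 is in mitochondria. Most Apn1 is nuclear, and the mitochondrial pool is small. That favors the usual choice of rich respiratory medium and an exponential harvest, since glucose represses mitochondrial development and would reduce your yield.

If that choice later proved a mistake, the likeliest reason would be that the baseline did not carry over to the depletion experiments. The ADH1 promoter is generally weaker without glucose, and respiratory growth selects against cells that have lost functional mitochondrial DNA. However, the promoter should still give appreciable expression, and it drives nothing in these two haploids. The strains from the cross will need their own protease-free controls anyway. Selection will matter when you score mitochondrial genome loss, but here it helps, by preventing unequal petite populations from distorting import and the blot.

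Could the tag itself prevent respiratory growth? I doubt it, since even cells lacking Apn1 can ordinarily respire. Nuclear contamination is a concern in any medium, and your proteinase K step should remove exposed Apn1. Hsp60 varies with carbon source and stress, but should be comparable between strains grown and harvested alike.

The genotype does call for a small adjustment. Rich medium covers the other auxotrophies, but ade2 cells can exhaust its adenine, slow down and accumulate red pigment. Supplementing it and harvesting well before saturation should avoid that.

I would use 1 percent yeast extract, 2 percent peptone and 3 percent glycerol, with adenine sulfate at 100 mg per liter, shaken vigorously at 30 °C. Grow independent precultures in the same medium, allow at least four doublings in the liter cultures, and harvest all six in mid-exponential phase, at a matched OD600 of about 1.5. I am quite confident that this will give you a fair comparison.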